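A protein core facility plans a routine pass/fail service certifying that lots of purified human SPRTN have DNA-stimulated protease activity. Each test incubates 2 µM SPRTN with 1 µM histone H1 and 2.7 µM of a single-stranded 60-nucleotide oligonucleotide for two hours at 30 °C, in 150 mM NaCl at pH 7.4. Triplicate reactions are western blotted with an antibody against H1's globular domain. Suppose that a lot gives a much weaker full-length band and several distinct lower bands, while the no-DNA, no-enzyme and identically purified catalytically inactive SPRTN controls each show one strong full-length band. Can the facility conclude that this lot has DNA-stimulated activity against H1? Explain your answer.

I am reading proteolysis from a western blot, which requires that the change in bands reflect cutting and that the products remain detectable. H1 is very basic and binds DNA strongly, so it could form complexes with the oligonucleotide and be lost to precipitation or tube walls. However, the no-enzyme and inactive-enzyme controls retain a strong band with DNA present, and simple loss would not generate distinct smaller species.

Cleavage could also destroy the epitope. Here the antibody recognises the folded core, while the disordered tails are the likeliest places to be cut, so visible fragments are what I would expect. Missing some fragments would affect quantification, but hardly a pass/fail call. SPRTN also cleaves itself in the presence of DNA, and I can imagine its fragments cross-reacting, but that would not explain the depletion of full-length H1.

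Next I ask whose protease activity this is. H1 tails are easy prey for contaminants. The no-DNA control contains the same lot and leaves H1 intact, which excludes an ordinary DNA-independent protease as the cause. A contaminant that needs DNA should generally accompany the identically purified inactive mutant too, and that shows no cleavage. I would have to invoke a DNA-dependent contaminant unique to the active preparation, which is far less plausible than SPRTN performing its known reaction.

Finally, the enzyme is in twofold excess over substrate for two hours, so a partly inactive lot could still pass. That would matter if the certificate promised specific activity or multiple turnovers, but it promises only that DNA-stimulated activity is present. Likewise, it does not matter for this claim whether DNA activates the enzyme directly, brings it together with H1, or both.

The risk of a false pass on this pattern is small. The facility can conclude that the lot has DNA-stimulated protease activity against H1 under these conditions and certify it as planned.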